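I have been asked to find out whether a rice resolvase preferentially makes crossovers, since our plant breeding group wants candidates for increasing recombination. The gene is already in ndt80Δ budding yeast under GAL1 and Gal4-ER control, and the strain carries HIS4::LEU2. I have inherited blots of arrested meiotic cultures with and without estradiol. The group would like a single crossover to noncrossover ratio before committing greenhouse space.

My first instinct is to subtract the untreated lanes, but that could hand the breeders exactly the answer they want for the wrong reason. These cells go on breaking their DNA during arrest, and repair keeps adding noncrossovers. The rice enzyme would probably intercept some of the young intermediates, so I would be subtracting noncrossovers that the induced cells never got to make. Even an impartial enzyme could look like a crossover specialist.

I need new cultures in which junctions form normally and breakage then ends. Removing Sgs1 throughout meiosis will not do, because it impairs formation of the junctions I care about. I will introduce REC104-FRB with RPL13A-FKBP12, fpr1Δ and tor1-1, making break formation sensitive to rapamycin.

Around hour seven, when 80–85% of cells show full synapsis by Zip1 staining, half the culture will get 1 µg/mL rapamycin and half vehicle. A pilot will tell me whether an hour clears the breaks. At about hour eight I will sample, divide each flask between 4 µM β-estradiol and vehicle, and continue sampling to hour twelve.

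I will follow junctions in psoralen-crosslinked XhoI digests, using two-dimensional gels to see that interhomolog double junctions predominate and are consumed. XhoI plus NgoMIV digests will give products as percentages of lane signal.

Everything rests on the rapamycin-only flask. Its junctions and both products must level off while untreated noncrossovers climb. Otherwise I will check depletion and postpone induction. Then, within the doubly treated flask, I can divide crossovers gained since induction by noncrossovers gained. About one means no preference.

For reference, equally expressed Cdc5 should favor crossovers in mus81Δ and give roughly equal products in mlh3Δ.

I will tell the breeders that interception is an inference, and that this single-hotspot assay detects only strong bias on stored junctions. It cannot predict the enzyme's contribution in rice.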